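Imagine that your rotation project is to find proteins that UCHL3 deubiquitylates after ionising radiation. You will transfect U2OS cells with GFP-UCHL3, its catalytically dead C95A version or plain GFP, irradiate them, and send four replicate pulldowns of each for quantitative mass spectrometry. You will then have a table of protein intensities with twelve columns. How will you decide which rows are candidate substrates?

A substrate candidate can be present in the wild-type columns and missing from the mutant ones. Ku80 is the example to remember. UCHL3 deubiquitylates it in vitro and, when overexpressed in U2OS cells, pulls it down, yet C95A brings down none that a blot detects. Demand enrichment in the dead enzyme and you throw Ku80 away.

So compare each bait with plain GFP, starting at twofold enrichment and a 5% false discovery rate. Keep whatever passes either comparison. Then ask separately whether purified enzyme removes ubiquitin from each candidate.

Is this sure to find your substrates? No. It stops you discarding wild-type binders, but it cannot rescue proteins that neither bait holds, and binding does not prove catalysis. Even Ku80 is not established as a substrate inside cells.

You need not know why the mutant fails, though. Ubiquitin retained by C95A might block Ku80, or the substitution might alter the contact surface or fold. Neither explanation is proven, and under both you should keep the wild-type binders.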